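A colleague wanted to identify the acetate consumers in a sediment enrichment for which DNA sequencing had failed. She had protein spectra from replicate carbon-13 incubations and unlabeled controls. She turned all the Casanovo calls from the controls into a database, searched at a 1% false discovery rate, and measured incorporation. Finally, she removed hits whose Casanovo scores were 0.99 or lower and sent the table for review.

The threshold is sensible, but it has to be applied before the search. By the time she used it, poor predictions had already competed for spectra.

Consider a real peptide and a low-confidence version with two neighboring residues exchanged. Their masses are identical, and the faulty version, having been derived from her data, may explain the peaks slightly better. It takes the spectrum and clears the decoy test. Her last step then throws it out, and the real peptide never reaches the table. An acetate consumer loses evidence even though the table looks clean.

She should pool the control predictions, retain those above 0.99, and repeat the search with no enzymatic cleavage at the same false discovery rate. After recalculating incorporation, she should examine the spectra whose assignments changed. Recovered peptides can outnumber the true ones that the threshold excludes.

This mechanism has been traced in only one community, so she should also rerun neighboring thresholds. The best one yields the most labeled peptides found in at least two samples and matching credible reference organisms.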